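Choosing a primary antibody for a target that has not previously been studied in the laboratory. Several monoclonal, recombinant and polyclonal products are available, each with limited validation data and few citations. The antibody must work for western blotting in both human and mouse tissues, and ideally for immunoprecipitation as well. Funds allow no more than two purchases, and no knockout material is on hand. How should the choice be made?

I would buy a recombinant monoclonal and an affinity-purified polyclonal against a different region. The first gives consistent lots, while the second often immunoprecipitates well. Favor knockout validation and full blots of endogenous protein over citation counts, and choose immunogens conserved between human and mouse (ideally above 90% identity), present in your isoforms and distinct from paralogs. Check this by aligning the entire immunogen sequence, since it can extend beyond the listed domain into alternatively spliced sequence, and a monoclonal binding there will miss some isoforms.

Check YCharOS for independent testing, and ask about trial sizes and refund guarantees. A conventional monoclonal with better evidence should replace either choice.

Buy the stronger candidate first and test it on high- and low-expressing tissues from both species, then confirm the band by siRNA knockdown. Finally, immunoprecipitate with one antibody (2 to 5 µg per mg of lysate, alongside control IgG) and blot with the other. Different host species reduce heavy-chain interference.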